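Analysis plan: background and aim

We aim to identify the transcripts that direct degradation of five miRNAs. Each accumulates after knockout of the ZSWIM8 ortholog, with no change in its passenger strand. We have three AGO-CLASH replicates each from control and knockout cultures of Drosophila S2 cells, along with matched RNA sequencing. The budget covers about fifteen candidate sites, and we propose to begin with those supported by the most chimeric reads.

Rank each miRNA's sites by chimera abundance, as proposed. That ranking becomes a problem in mammalian data, where ordinary targets often outnumber triggers in the reads, and one does better to filter on pairing and conservation and sort by the binding energy of the miRNA's 3′ region. Our libraries come from cultured fly cells, in which triggers are often the most abundant chimeras. Strict pairing filters could also lose real sites here, because extensive 3′ pairing is sometimes dispensable in flies.

The work will proceed in this order.

1. We will count chimeras for each miRNA and site, sort from highest to lowest, and check that the leading sites recur across replicates.
2. We will look up the positions of known fly triggers in these lists. Experience differs among laboratories, so this will tell us whether counts are informative in our own libraries.
3. We will predict the leading duplexes to locate the bases to delete, without rejecting a site for weak 3′ pairing.
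4. We will take about three sites per miRNA and verify that the cultures used for testing express those transcripts and still degrade the miRNA through the ZSWIM8 ortholog, Dora.
5. We will knock down each transcript with two independent reagents. Both must raise the miRNA while leaving its passenger strand unchanged, since a rise in both strands would suggest increased production.
6. We will delete the endogenous site for every hit, because losing a whole transcript can affect a miRNA indirectly.
7. We will measure each deletion with and without Dora. If removing Dora still raises the miRNA, we will look for a second trigger and combine deletions.

If a miRNA yields no confirmed site, we will consider redundant triggers and incomplete knockdown, then continue down its count-ranked list.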